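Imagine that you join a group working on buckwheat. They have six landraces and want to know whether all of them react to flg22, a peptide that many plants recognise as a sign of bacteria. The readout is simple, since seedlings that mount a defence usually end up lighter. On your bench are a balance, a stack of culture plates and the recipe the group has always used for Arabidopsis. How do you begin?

Run the assay with and without sucrose before you compare any landraces. That Arabidopsis recipe will usually contain 1% sucrose, and in poppy this is enough to make responsive cultivars look insensitive. Your positive control will give you no warning, because Arabidopsis responds anyway. It tells you that the peptide is active and leaves the medium untested.

Why would sugar matter? Perhaps it pays the growth cost of defence, but that explanation is untested. The evidence itself is slim and does not fully separate sugar from refreshing the medium, so you must find out what buckwheat does.

Start by germinating seed for two to five days on solid Murashige and Skoog medium, or MS. Sucrose is fine at this stage. Next, move the seedlings into 24-well plates with 500 microlitres per well of liquid MS with vitamins, at pH 5.7. Make half the wells sugar-free and give the rest 1% sucrose. Within each half, add either water or 5 micromolar flg22. Keep the MS strength the same and replace none of the liquid. Grow the plants for five to seven days at 23 to 25 degrees Celsius under sixteen-hour days.

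Now weigh at least eight seedlings per treatment. Divide the treated mean by the mock mean, subtract that from one, and multiply by a hundred. That is your percent inhibition, and you calculate it separately for every landrace, medium and experiment. Repeat independently, then choose the medium where controls are healthy and inhibition recurs. Be ready for a smallish effect, since in poppy it is around a quarter.

Finally, if a landrace seems unmoved, look for its reactive oxygen burst, using luminol on leaf discs or Amplex Red on roots. An unchanged weight does not establish that the plant failed to detect the peptide.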